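Six hours after a zebrafish larva's tail is cut, some of the red cells at the wound are unusually round and quick. Their colour comes from a reporter supposedly confined to macrophages, yet a second label identifies them as neutrophils, another immune cell. Counting by red alone inflates the macrophage response.

In the mouse placenta, a genetic tag for blood vessel lining also appears in trophoblast, the tissue next to the mother's blood, probably because both express the underlying gene. The fetus seems to have more vessels than it does. Both labels have been trusted beyond the places where they earned that trust.

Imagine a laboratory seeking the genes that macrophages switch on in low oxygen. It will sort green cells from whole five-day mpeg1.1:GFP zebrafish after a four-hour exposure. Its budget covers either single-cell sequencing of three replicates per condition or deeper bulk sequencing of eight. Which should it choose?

Both options select by one label, which sweeps up every kind of cell that wears it, but bulk sequencing also erases the differences between them. The extra cells, like the quick neutrophils or the trophoblast, would be booked under the wrong name. If low oxygen made them more numerous, their genes would seem induced in macrophages, and eight replicates would only make the mistake more convincing.

The extra cells here are known. Even at five days, metaphocytes, dendritic-like cells, NK-like cells and neutrophils express mpeg1.1 themselves. Selecting GFP and rejecting background glow cannot remove them, so bulk profiling would first need an independent, validated identifier. Lacking one, this laboratory should choose single-cell sequencing, recognise macrophages by many genes, and sum their counts within each replicate before comparing conditions.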